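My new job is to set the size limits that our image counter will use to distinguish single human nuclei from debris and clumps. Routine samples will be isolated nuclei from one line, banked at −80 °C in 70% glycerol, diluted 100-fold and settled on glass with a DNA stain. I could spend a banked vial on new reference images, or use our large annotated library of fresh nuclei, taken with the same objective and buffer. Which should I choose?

The library wins on numbers, but it would define normal using objects that skipped a step that every real sample goes through. That works only if the step leaves no trace, and matching the final conditions doesn't establish that. A larger reference set would merely locate the wrong limits more precisely.

In this case there is a known trace. Nuclei banked like ours can be about a quarter narrower and a third lower even after the glycerol is diluted away. It's documented for just one line, and whether freezing or glycerol is responsible remains open. A width factor of 0.74 would leave only about 55% of the projected area. Limits from the library could discard good nuclei as debris and accept touching pairs as singles, and I'd mistake the low count for loss in the freezer.

I'll spend the vial, and set the limits from nuclei stored exactly as the samples are. I'll image them in the final buffer on glass, mark intact singles by eye, and cover their whole size distribution. I'll do this at both ends of our counting window, since slow recovery hasn't been ruled out. From the next preparation I'll also measure at least 20 fresh and 20 thawed nuclei, to see whether the counter needs separate settings for each.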